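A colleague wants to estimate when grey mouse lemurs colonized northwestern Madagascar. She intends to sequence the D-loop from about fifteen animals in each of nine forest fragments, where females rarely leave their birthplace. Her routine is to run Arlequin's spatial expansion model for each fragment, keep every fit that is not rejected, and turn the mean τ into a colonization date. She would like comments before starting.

The step to change is accepting τ on the strength of the fit test. When strongly structured populations of this species have two nonzero mismatch peaks, the model passes but reproduces only one. τ tracks the locally dominant peak, so fragments can give dates severalfold apart, and their mean could fall where there is no peak at all.

She should draw the fitted curve over the observed histogram for each polymorphic fragment and for all fragments combined. The warning sign is a nonzero peak that the combined fit skips and that also turns up inside fragments.

If she sees it, she should report both peaks, say which each fragment's τ tracks, and simulate two successive expansions, for example in modified SPLATCHE, before interpreting them. With times borrowed from her peaks, a visual match makes that history plausible without excluding secondary contact between old lineages. Each peak is dated provisionally as its position × generation time/(2 × per-nucleotide, per-generation mutation rate × sequence length), with ranges over fragments and rates.

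I recommend going ahead with the sequencing, and letting the overlays determine whether one date or two are reported.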